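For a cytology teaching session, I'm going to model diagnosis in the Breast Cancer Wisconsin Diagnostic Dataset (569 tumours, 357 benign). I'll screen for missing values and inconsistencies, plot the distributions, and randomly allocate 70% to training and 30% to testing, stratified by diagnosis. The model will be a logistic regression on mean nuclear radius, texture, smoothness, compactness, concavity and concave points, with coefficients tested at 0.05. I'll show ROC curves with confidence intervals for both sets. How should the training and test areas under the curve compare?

It helps to follow a cell on its way into this dataset. It is pulled from the mass through a fine needle, spread on a slide, fixed and stained. During those first moments it may flatten, dry or shrink a little, but it has no time to remodel the enlarged, irregular nucleus that malignancy gave it. After fixation it cannot respond to any wait before imaging. Its outline therefore still reflects the state you want to classify, and random allocation spreads any handling differences across both sets.

Could a few atypical tumours steer the regression? A single crushed or giant nucleus is averaged with its neighbours, which softens its effect. A tumour full of huge, deeply indented nuclei is extreme, but if it is malignant and confidently predicted as such, it exerts almost no pull on a logistic fit. The influential cases are those whose appearance contradicts their diagnosis. To change the area under the curve appreciably, they would have to reorder many benign and malignant pairs, which is unlikely for a handful among about 398 well-separated training cases.

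The same nuclear indentation also contributes to compactness, concavity and concave points, so these predictors overlap. Some coefficients may miss 0.05 or take surprising signs, but their combined score will still rank tumours reliably. With about 148 malignant training cases for six predictors, there is little room for overfitting.

You should see two high and very similar areas, roughly 0.98 each, with overlapping confidence intervals. Training will be higher on average by perhaps a few thousandths, but sampling variation among the 171 test tumours is larger than that, so the test area could easily come out on top in your split. Its interval will usually be wider, and you can tell the students that a gap of 0.01 or so in either direction is unremarkable.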